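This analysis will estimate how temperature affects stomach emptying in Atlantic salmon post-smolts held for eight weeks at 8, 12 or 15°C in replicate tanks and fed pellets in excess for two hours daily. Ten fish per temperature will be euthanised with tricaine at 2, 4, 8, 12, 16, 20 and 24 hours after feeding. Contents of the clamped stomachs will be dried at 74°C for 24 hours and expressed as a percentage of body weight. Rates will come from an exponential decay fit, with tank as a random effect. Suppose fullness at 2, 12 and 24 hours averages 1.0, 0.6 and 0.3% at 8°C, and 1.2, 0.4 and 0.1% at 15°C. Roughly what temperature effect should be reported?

The fractional emptying rate is the fall in the natural logarithm of fullness per hour. Between 2 and 24 hours, this is ln(1.0/0.3)/22, or about 0.055 per hour, at 8°C, and ln(1.2/0.1)/22, or about 0.113 per hour, at 15°C.

An exponential fit could mislead if the fractional rate changed substantially during emptying, as it would with a long lag or a steady linear decline. The intermediate values allow a check. At 8°C, the rates are about 0.051 per hour from 2 to 12 hours and 0.058 from 12 to 24 hours. At 15°C, they are 0.110 and 0.116. The rate is nearly constant within each temperature, and the twofold difference appears in both intervals. It is also evident without any fitting, since the warmer fish start fuller but retain only a third of their two-hour contents at 12 hours, a fraction the colder fish reach only near 24 hours. The choice of model is therefore not creating the effect.

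The report should state, with confidence intervals from the mixed model, that stomachs empty about twice as fast at 15°C as at 8°C. The rates are roughly 0.11 and 0.055 per hour, giving half-emptying times of about 6 and 13 hours, respectively.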